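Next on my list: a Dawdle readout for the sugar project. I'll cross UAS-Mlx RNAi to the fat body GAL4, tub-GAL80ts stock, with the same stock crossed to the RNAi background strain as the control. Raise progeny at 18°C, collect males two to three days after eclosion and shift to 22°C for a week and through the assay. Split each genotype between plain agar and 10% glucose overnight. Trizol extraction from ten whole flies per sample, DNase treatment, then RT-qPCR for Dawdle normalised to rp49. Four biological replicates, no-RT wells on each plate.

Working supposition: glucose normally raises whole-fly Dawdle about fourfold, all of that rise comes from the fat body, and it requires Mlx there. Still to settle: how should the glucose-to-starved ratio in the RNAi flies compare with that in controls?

If Mlx were removed from the fat body, the ratio should fall from about four towards one. Could enough Mlx remain to sustain induction? That depends on the hairpin being expressed, and here it barely will be. GAL80ts represses GAL4 at 18°C and still does so largely at 22°C; effective release needs about 29 to 30°C. A week at 22°C will not make up for that, so Mlx should stay near normal and the fat body should respond to glucose as usual. An unchanged ratio would then make an essential factor look dispensable.

I should shift both genotypes to 29°C for the week and the assay, and confirm Mlx knockdown in dissected fat body, since other tissues would mask it in whole flies. With good knockdown, I would expect the ratio to approach one while controls remain induced.

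As planned at 22°C, the glucose-to-starved ratio will be roughly fourfold in both genotypes, with at most a slight reduction in the RNAi flies.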